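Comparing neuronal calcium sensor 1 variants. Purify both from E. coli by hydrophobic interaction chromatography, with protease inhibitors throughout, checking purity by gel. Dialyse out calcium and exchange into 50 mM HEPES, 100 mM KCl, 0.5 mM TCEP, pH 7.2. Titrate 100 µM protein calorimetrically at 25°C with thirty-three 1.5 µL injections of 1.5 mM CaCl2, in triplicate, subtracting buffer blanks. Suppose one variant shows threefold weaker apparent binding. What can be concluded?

The variant has about threefold lower apparent calcium affinity under these conditions, provided the difference exceeds the scatter among the triplicates. This corresponds to roughly 2.7 kJ/mol less favourable binding free energy per calcium ion at 25°C.

Degradation during the measurement is an unlikely explanation. A substantial share of one variant would have to be cleaved within a titration lasting roughly two to three hours. Both proteins have been purified with protease inhibitors and checked by gel, leaving little protease to act in so short a time at this mild temperature and pH. A small amount of inactive fragment would also mainly lower the fitted stoichiometry, with little effect on affinity.

Both variants share the same buffer and handling, TCEP keeps the cysteine reduced, and the blanks remove the heat of calcium dilution. The affinity is called apparent because the protein has three functional EF hands whose binding is coupled to conformational change, so the result describes weaker calcium binding by the protein as a whole.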